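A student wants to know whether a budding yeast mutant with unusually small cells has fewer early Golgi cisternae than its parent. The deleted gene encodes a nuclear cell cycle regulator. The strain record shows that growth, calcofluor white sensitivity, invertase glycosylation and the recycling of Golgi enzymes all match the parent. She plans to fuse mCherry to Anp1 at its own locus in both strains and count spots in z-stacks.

**1. How does a cisterna become a countable spot?**

Anp1 is a mannosyltransferase subunit that retrograde transport keeps returning to early cisternae. A spot is detected wherever enough tagged molecules collect. The count therefore reflects both the number of cisternae and how well they hold Anp1.

**2. When would Anp1 be a poor choice, and is this such a case?**

It is risky when trafficking, glycosylation or wall construction is impaired, even in a mutant that grows well, such as ecm9Δ. The tagged strain may be unobtainable, or the enzyme may be depleted from cisternae that still exist. One then needs a marker outside the affected pathway. Here the record shows normal enzyme recycling, glycosylation and calcofluor sensitivity, so neither concern applies.

**3. How should she proceed?**

She should tag Anp1 as planned, verify the integrations by PCR, and image several independent clones of each strain with identical settings. She can read the spots as early cisternae, reporting them both per cell and per unit volume because the mutant is smaller.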